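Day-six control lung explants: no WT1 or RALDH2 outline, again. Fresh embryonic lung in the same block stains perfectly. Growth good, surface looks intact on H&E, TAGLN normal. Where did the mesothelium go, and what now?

It may not have gone anywhere. WT1 and RALDH2 can both stop outlining embryonic lungs after about a week in culture, even on the air-facing surface of healthy controls, so this alone does not mean damage or poor technique. Your fresh lung largely rules out a staining failure, and normal TAGLN fits, as smooth muscle markers usually hold up. The stains cannot tell you whether the cells remain with altered expression, or have been lost or moved inward with flattened mesenchyme now covering the surface, which can look just the same on H&E. For now, record the mesothelium as not assessable and don't score its coverage.

If you need to know its fate, start with the block you have. Stain adjacent sections for pan-cytokeratin, ZO-1 and podoplanin, adding laminin if you can. A continuous, thin, keratin-positive layer with junctions over a basement membrane supports retained mesothelium with altered expression. Its absence is less conclusive, since culture may alter these markers too. Judge only the outer surface, because airway epithelium also carries them. Compare the free surface with the side against the support, since loss confined to the underside or cut edges suggests contact or handling damage.

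Next, fix explants straight after dissection and on days one, two, four and six. Gaps at day zero mean dissection damage, while gradual fading in a continuous layer suggests downregulation. Add cleaved caspase-3 at the early points, as dead cells would be long gone by day six. To follow the cells, briefly label the surface of intact lungs with CFSE before culture, checking that only the outer layer takes it up. The dye dilutes with growth, so a full six-day trace is better done with Wt1-CreERT2 and a reporter, induced at the start and checked early for surface labelling.

Handling lungs by the trachea and culturing at the air-liquid interface under a thin film of medium limits damage, but don't expect it to restore the outline. You can compare your medium with a low-serum or defined version, though rescue is not assured. The dependable option for mesothelial experiments is uncultured lung, or shorter cultures if your time course shows that controls keep their outline. If you only need branching or smooth muscle readouts, the cultures remain usable, provided you report the marker loss.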